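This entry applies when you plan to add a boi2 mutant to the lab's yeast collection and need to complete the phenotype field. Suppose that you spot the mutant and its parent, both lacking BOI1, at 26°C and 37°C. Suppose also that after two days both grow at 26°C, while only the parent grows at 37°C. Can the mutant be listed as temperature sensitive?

1. Look at the 37°C plate first. Growth there can mislead, because some full-length boi1 alleles on plasmids fail at 35°C yet grow at both 26°C and 37°C. Your mutant fails at 37°C, and no intermediate result could undo that.
2. Note the controls. The parent's growth shows that the warm plate supports yeast, and the mutant's growth at 26°C shows that its defect is conditional.
3. List the mutant as temperature sensitive at 37°C and maintain it at 26°C, since these two plates answer the question.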